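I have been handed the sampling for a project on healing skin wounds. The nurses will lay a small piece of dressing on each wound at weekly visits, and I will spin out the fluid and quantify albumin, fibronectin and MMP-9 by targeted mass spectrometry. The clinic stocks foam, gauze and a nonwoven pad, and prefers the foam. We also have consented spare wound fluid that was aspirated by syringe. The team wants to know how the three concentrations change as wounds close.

My first thought is to use foam for everybody and call it standardised. But the instrument only sees what the foam gives back, and a dressing can hold one protein while letting another through. Good albumin recovery would tell me little about MMP-9. Labelled peptide standards added afterwards cannot reveal what stayed in the dressing, either. A fixed proportional loss might preserve the trends, but concentrations would be understated and weak samples could disappear.

I need to choose a dressing for each protein, and the aspirated fluid gives me a reference that has never touched one.

1. I will take about twenty samples, covering weak and strong fluid, and split each into four 300 µL aliquots.
2. Three aliquots will go into 0.45 µm centrifugal filters holding comparable amounts of foam, gauze or pad. The fourth will go into an empty filter, so that the absorbent is the only difference.
3. I will spin them at 13,000 × g for ten minutes at 4°C, then digest and measure matched aliquots in one batch.
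4. Using calibration curves, I will calculate percentage recovery for every protein as 100 × dressing concentration / control concentration.
5. I will pick the material with high, consistent recovery across the range for each target. A nonsignificant loss is not enough to show full recovery. Foam becomes our only collector only if it passes for all three.

A bench test cannot tell me how a dressing behaves on a patient, so I must also confirm that each choice yields enough fluid without harming the wound.

If we need two materials, the nurses will place separate pieces at fixed positions. Each gets its own tube, stays on ice and is spun within two hours. I will never pool them, and I will label the filtrates by analyte before freezing them at −80°C. If the clinic changes supplier or the team adds a protein, I will test again.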